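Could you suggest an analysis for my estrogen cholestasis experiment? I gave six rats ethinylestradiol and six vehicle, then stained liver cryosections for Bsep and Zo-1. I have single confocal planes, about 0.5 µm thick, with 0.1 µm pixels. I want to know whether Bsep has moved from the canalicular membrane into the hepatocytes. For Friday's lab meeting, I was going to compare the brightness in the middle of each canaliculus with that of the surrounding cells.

That quick comparison would count empty lumen as lost Bsep and could understate the estrogen effect. A plane this thin may cross microvilli or open space, which probably makes the middle vary regardless of treatment. Measure at the tight junctions, where two equally bright Zo-1 peaks place membrane in focus.

Draw perpendicular profiles, 8 µm by 0.3 µm, across straight, unbranched canaliculi. Looking only at Zo-1, require peaks 0.8–2.5 µm apart with heights within 15%, a valley below 20% of the lower peak, and flat tails. Keep the best 20–30 per image, weighting symmetry and valley depth equally.

Sum Bsep over both sides in three zones. M is 0.5 µm centered on each peak, N is the next 0.5 µm outward, and F is 1 µm of deeper cytoplasm. **Leave out the middle and calculate M/(N + F)**, which falls with retrieval.

Compare groups with rats as replicates. Validation is limited, so check that your vehicle animals agree and that tissue with known retrieval scores lower.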